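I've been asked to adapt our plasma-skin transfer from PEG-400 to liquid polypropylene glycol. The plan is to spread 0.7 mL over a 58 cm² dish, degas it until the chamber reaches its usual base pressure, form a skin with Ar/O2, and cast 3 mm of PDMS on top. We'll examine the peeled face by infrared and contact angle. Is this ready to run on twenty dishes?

Most people would worry about bubbles bursting through the skin under vacuum, but degassing beforehand takes care of that.

I'm less comfortable about pouring something onto a very thin film with only liquid beneath it. Such films buckle, and probably survive loading by standing on the bottom of the vessel on their lowest folds. If the bottom is out of reach, they can tear and go under.

Here 0.7 mL makes a pool about 120 μm deep. With PEG-400, whose folds extend only 20–50 μm downward, that depth gives an incomplete skin and a face like plain silicone. It takes 20–30 μm to succeed. I can't assume those numbers for another liquid, whose skin may be stronger, but I suspect we could spend twenty dishes and wrongly decide that polypropylene glycol doesn't transfer.

I'll run a depth series first. I'll measure the peak-to-valley height of the wrinkles on a trial skin, start below half that height, and work up to the planned 120 μm. For the thin layers I'll activate and weigh each dish, flood it, drain it inverted under vacuum for varying times, and reweigh. Depth in micrometres is 10,000 × m/(ρA), using grams, square centimetres and this liquid's own density. If depth matters, only the shallow dishes should give closed skins and glycol bands after rinsing. The batch will then be drained to a weight that passes both checks.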